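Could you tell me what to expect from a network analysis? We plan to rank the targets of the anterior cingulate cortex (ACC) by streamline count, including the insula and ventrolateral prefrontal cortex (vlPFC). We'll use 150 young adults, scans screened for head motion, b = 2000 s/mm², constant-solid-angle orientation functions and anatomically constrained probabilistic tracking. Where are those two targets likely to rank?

Motion is the usual worry, but your screening should deal with the worst of it. I'm more concerned that some of your routes share voxels with much larger ones. When a procedure chooses each step by signal strength, the weaker option loses repeatedly, and few attempts get through. Since the loss is systematic, averaging more people preserves it.

Your lateral ACC fibers must cross the cingulum, forceps minor and anterior thalamic radiation. These anterior–posterior bundles dominate the orientation distributions and divert streamlines, even in probabilistic tracking. Expect both targets to rank too low, with the insular route absent in perhaps two thirds of people. You could mistake them for minor partners of the ACC.

Track once as planned. If lateral streamlines are scarce and the intervening orientations run mainly front to back, mask the crossing white matter on a template. Align participants in both position and orientation, sample a few hundred shared directions, and calculate the across-participant standard deviation of amplitude for each voxel and direction. Within that mask in native space, divide each amplitude by its deviation, which favors weak but consistent orientations. Then track again with unchanged settings.

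Recovered routes should match macaque tracing, and gains should concentrate in the insula and vlPFC. The evidence is limited and doesn't cover multi-tissue deconvolution, so publish the rankings from before and after reweighting.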